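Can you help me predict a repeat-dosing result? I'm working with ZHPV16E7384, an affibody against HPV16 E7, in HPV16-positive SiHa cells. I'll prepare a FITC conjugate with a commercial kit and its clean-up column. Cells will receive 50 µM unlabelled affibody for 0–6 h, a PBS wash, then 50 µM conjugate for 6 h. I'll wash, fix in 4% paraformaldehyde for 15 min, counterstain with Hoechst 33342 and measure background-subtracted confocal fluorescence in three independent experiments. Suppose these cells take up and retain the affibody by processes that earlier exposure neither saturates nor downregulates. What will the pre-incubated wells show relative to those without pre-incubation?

I'll start with what the microscope can see. Only the second dose is fluorescent, and both sets of wells receive it at 50 µM for six hours. Unlabelled affibody left inside the cells would lower that signal if it occupied limiting sites or reduced uptake, but the supposition excludes both. It also can't add fluorescence, even though those cells contain more affibody in total.

Could FITC change the protein's behaviour? It reacts with amines, so it could modify a lysine near the binding surface or make a heavily labelled preparation sticky. However, both groups receive the same conjugate. Altered affinity or stickiness would change their brightness together, and would spoil this comparison only if the signal vanished or was overwhelmed by nonspecific staining. I wouldn't expect that with modest labelling. The column should remove most free dye, and any remainder is also shared between groups.

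I also wonder about the extra six hours of exposure to an E7-binding protein, which might slow growth or stress the cells. To change fluorescence per cell substantially, it would have to alter uptake, retention or cell size within twelve hours. The first two are excluded here, and a large size change is unlikely so soon. A small difference in cell number is handled by measuring per cell, using the Hoechst counts.

I therefore expect the pre-incubated wells to show about the same background-subtracted FITC fluorescence per cell as wells without pre-incubation, with a ratio near one and a similar distribution. That would mean the cells take up a second dose as readily as a first. It wouldn't by itself show that the fluorescent protein is bound to E7.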